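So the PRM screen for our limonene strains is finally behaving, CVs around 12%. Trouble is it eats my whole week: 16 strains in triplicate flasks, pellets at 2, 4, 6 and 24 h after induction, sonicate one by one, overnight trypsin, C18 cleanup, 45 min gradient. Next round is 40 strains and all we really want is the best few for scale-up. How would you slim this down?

I'd rank the 40 on limonene titer and save PRM for the finalists, since product is what decides who goes to scale-up.

Grow triplicates in 24-well deep-well plates, with about 2 mL of culture and a 10 to 20% dodecane overlay. Put your current best strain on every plate. At 24 h, or your usual production endpoint, record OD and dilute the overlay into ethyl acetate with an internal standard for GC. Limonene evaporates and soaks into plastic, so first check that a few known good and poor strains rank as they do in flasks. If they don't, use glass tubes.

Retest the top six in triplicate flasks and freeze pellets at the one time point where enzyme levels best tracked final titer in your previous strains. If none stands out, I'd take the one nearest the start of stationary phase, since strains that match early may diverge by then. That gives 18 PRM samples instead of 480, and you only need to run them if enzyme balance would break a tie or guide the next design.

If you do need protein data on all 40, keep that single time point and process in plates. Replace sonication with hot SDS lysis or plate bead beating, then use SP3 cleanup and digestion, which lets you drop the C18 step. Keep the overnight trypsin, as it costs no hands-on time. Try a scheduled 15 min gradient, checking on old digests that your CVs hold.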